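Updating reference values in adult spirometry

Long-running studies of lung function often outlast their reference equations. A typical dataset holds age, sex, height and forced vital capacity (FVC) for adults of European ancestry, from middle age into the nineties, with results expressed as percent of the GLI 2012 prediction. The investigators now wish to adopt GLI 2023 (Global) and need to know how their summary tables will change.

Europeans have the largest 2012 predictions, so a pooled reference might seem certain to raise their scores. However, GLI 2023 was refitted, and the earlier predictions do not bound it. Each ancestry group received one weight per sex at all ages, leaving Europeans dominant among the oldest participants. The curve apparently absorbs that changing mix as slower aging.

At average height, GLI 2023 predicted FVC exceeds even the European prediction after about 78 in women and 91 in men, and sooner in taller people. Beyond these ages, switching lowers percent predicted.

Evaluate both equations over the study's ages and heights, separately by sex, and count the participants beyond each crossover. Then convert individually:

New percent predicted = old percent predicted × old prediction / new prediction.

Summarize by age and sex, because gains in middle age can conceal losses among the oldest. Repeat with GLI 2012 Other, which averages the four groups while preserving their age trajectory, and report it beside the recommended GLI 2023 if conclusions differ. Both rest on sparse data in the very old, so which better represents healthy aging is uncertain.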